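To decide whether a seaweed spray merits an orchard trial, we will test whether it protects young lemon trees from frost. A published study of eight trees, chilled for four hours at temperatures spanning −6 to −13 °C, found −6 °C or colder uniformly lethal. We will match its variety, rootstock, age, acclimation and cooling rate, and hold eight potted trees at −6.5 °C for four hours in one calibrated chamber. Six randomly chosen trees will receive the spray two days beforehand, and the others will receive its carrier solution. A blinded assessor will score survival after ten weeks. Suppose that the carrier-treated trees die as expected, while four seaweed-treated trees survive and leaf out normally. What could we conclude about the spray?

Four survivors at a supposedly lethal temperature sounds persuasive, but could the spraying itself have done it? Wetting leaves can seed ice, and a carrier can stress foliage. Both groups receive the carrier, though, and have two days to dry, so that gives neither an advantage. Seaweed extract might also stimulate regrowth, but it cannot revive dead cambium, so normal leafing at ten weeks means that tissue really survived.

What about the chamber? Besides cooling, it moves air and can leave warmer corners. Random assignment keeps those from systematically favoring the spray, although they could add to the luck of individual trees.

That makes me wonder about −6.5 °C. It is meant to guarantee death, but it also sits just half a degree inside the mildest condition tested. With eight trees spread from −6 to −13 °C, probably only one or two were near that temperature, and deaths in deeper cold say little about it. Even if half of all trees survive there, two would both die a quarter of the time. Citrus tissue can also supercool in this range, so some trees may escape freezing unaided. Matching the earlier conditions cannot make that threshold any better established.

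Can the concurrent controls carry the comparison, then? There are only two. If the spray does nothing and four of the eight trees were going to live anyway, there are 70 equally likely sets of survivors, and 15 fall entirely among the six sprayed trees. That gives a one-sided probability of about 0.21, so chance could easily produce this split.

I would conclude that the result is compatible with protection but does not establish it, and I am confident of that reading. The risk is that untreated trees also survive −6.5 °C fairly often and these two happened to die. Before committing to an orchard trial, I would repeat the chamber test with equal randomized groups, around ten trees each, with both treatments represented in every run.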